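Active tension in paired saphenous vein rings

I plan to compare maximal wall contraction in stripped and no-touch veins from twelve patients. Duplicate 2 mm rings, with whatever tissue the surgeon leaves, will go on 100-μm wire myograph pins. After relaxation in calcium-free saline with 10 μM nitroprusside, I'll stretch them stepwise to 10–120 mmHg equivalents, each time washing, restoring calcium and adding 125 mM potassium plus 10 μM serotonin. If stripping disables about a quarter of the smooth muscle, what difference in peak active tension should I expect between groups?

Wire myography was developed on small, cleaned arteries. It relies on a thin wall whose passive tension indicates muscle stretch, on effectively rigid supports, and on little surrounding tissue to influence the response. A saphenous vein with its fat attached departs from each of these conditions, so the question is by how much.

Attached fat and adventitia can carry passive load, so the same pressure equivalent may give different muscle lengths in the two groups. This would matter at a single preload. Here, however, each ring is taken through a wide range and supplies its own peak, which largely removes the problem provided the response reaches a plateau. Expressing tension per unit vessel length also avoids counting fat as muscle, as normalising to weight or total cross-section would.

Perivascular fat can release relaxing and constricting factors, mainly in the no-touch rings. To conceal the loss, these would have to suppress maximal force by about a quarter. That is unlikely here, because much of the relaxing action depends on opening potassium channels, which cannot effectively hyperpolarise muscle in 125 mM potassium. Added serotonin brings activation near its ceiling, leaving little room for extra constriction, and repeated washing limits accumulation.

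The vein also pulls much harder than a small artery. A load of roughly 100 mN might deflect a 100-μm steel pin by about 0.1 mm, which is small against a ring span of several millimetres and is largely absorbed by the length sweep. The pins should still be checked for permanent bending at the highest loads.

Peak active tension should therefore be roughly 25% lower in stripped rings, assuming the disabled cells are representative of the force-producing muscle. With the relaxed baseline subtracted at each length, a no-touch peak of 20 mN/mm, for example, would correspond to about 15 mN/mm in its stripped partner.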